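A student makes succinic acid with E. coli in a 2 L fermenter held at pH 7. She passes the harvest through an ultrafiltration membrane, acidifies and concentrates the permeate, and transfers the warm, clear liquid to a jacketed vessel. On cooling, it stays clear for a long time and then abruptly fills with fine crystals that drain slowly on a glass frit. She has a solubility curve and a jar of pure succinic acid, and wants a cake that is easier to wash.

**Question 1. When is seeding a fermentation product a doubtful choice?**

It is doubtful when a poorly soluble product precipitates among live cells during production and must be caught on a coarse filter that passes those cells. With feruloyltyramine, limited evidence indicates that seeds lower supersaturation yet worsen filtration, so spontaneous nucleation is the better starting point.

**Question 2. Does that concern apply to her batch?**

No. Her product remained dissolved during fermentation, and ultrafiltration removed the cells before any solid formed. This is ordinary cooling crystallization. The long delay and sudden shower of fines indicate nucleation at high supersaturation, which seeding is well suited to prevent.

**Question 3. What should she do?**

She should seed as usual. She can use the solubility curve to find the saturation temperature, cool a few degrees below it, and add pure crystals at about 1% of the expected yield. After holding for half an hour and confirming that they persist, she should cool slowly with gentle stirring, filter, and wash with a little cold water.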